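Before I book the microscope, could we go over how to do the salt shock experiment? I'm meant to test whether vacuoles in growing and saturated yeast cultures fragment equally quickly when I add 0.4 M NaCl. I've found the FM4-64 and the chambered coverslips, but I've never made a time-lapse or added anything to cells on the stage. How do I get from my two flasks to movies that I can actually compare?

Stick the cells down and add an equal volume of double-strength salt while filming. Assuming budding yeast, I'd do this:

1. Take cultures at about OD600 0.5 and at a fixed saturated age. Save cell-free medium from each for all subsequent steps, since fresh glucose wakes saturated cells.
2. Label equal cell numbers with 8 µM FM4-64 for 30 minutes at 30°C and wash. Chase growing cells for 30 to 60 minutes and saturated cells for about three hours, since dye reaches their vacuoles much more slowly. Stagger the labelling to fit your booking.
3. Coat chambers with 1 mg/ml concanavalin A for 20 minutes and rinse. Settle cells for ten minutes, rinse and leave 200 µl medium.
4. Use 100x oil, focus lock and low illumination. Take small z-stacks every 30 seconds, with identical settings throughout.
5. After two minutes, gently add 200 µl matching medium containing 0.8 M NaCl without touching the chamber. Note the frame and film for another 20 minutes.
6. Include a medium-only addition, use a fresh well per movie, and repeat with three independent cultures.

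Plot the fraction of cells whose vacuole count has increased against time since addition, and compare both half-times and plateaus.

Book a practice session first to rehearse pipetting and check that the stained rims match the vacuoles in transmitted light, since dye still in endosomes can look like fragmentation. If they don't, try a longer chase, or Vph1-GFP in both cultures, checking that its rim stays clear in saturated cells.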